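One flickering bar stimulates many overlapping inputs to a visual neuron. Recording their sum can therefore hide differences in the size or orientation of the area that each input watches, even where those differences could explain the cell's response to motion.

Likewise, fitting a whole session of reaching movements blends early learning with steady performance, and underestimates the settled rate of error correction. Both measurements merge parts that need separate examination.

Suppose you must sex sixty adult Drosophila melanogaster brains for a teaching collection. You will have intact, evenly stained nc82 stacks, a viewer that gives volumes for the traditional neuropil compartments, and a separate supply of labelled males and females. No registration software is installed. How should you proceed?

Notice that the volumes also merge parts, so tissue that is alike in both sexes will dilute tissue that differs.

| Case | Merged measure | What is obscured |
|---|---|---|
| Neuron | Summed response | Input shapes |
| Reaching | Whole-session fit | Settled correction |
| Brain | Compartment volume | Male-enlarged patches |

Expect the protocerebrum to seem misleadingly uniform between sexes, leaving only glomeruli to go on.

The analogy cannot locate the patches, so learn them from labelled slices at matching depths. Males have a larger ring around the mushroom body peduncle, arch above the central complex, lateral junction joining the two, and pars intercerebralis region. All are visible without registration. Inspect arch, ring and junction first, since they discriminate better than glomeruli such as DA1. Before scoring the collection, test yourself blind on fresh known brains, expecting nearly 100%.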